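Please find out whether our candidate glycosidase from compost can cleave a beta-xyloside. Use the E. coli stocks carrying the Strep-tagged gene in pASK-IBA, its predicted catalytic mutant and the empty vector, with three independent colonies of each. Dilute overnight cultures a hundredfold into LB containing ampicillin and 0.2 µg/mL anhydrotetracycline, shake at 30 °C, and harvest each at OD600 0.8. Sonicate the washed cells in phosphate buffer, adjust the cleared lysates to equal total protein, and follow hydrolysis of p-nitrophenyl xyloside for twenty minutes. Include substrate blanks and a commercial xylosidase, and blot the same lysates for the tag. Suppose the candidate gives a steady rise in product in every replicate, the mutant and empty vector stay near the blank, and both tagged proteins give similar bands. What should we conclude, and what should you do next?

A nitrophenyl assay is simplest with purified enzyme, where only one protein can release the color. I am using crude lysate, so I need to consider whether E. coli itself could be responsible. A host glycosidase should also appear in the empty-vector lysate, and one induced by the burden of expression should appear with the mutant. Both stay near the blank. Spontaneous hydrolysis is covered by that blank, and drifting turbidity is unlikely to single out the candidate in three independent, cleared, protein-matched preparations.

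Inducing from the moment of dilution gives me brief pause, because these vectors are usually induced after the culture has grown. A toxic product could slow growth or favor cells that have stopped expressing it. But I harvest at the same density and find similar bands in the very lysates I assay, so enough protein was made. Likewise, nitrophenol is often read after adding alkali and is only partly colored in near-neutral phosphate. That could hide weak activity or distort an absolute rate, but it would not create a steady rise confined to the candidate.

The mutant could be misfolded despite being soluble, so its inactivity supports the predicted catalytic role without proving it. That doesn't weaken the attribution of activity to the candidate. Nitrophenol is also an easy leaving group, so I would risk overreaching if I claimed activity on xylobiose or xylan, or that xylosides are the preferred substrate. The question, though, is only whether the enzyme can cleave a beta-xyloside, and this substrate tests that directly.

I would conclude with high confidence that the candidate hydrolyzes p-nitrophenyl beta-xyloside. I'll run the experiment as written and, given these results, report that answer with the progress curves and blot, with no further experiment needed.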